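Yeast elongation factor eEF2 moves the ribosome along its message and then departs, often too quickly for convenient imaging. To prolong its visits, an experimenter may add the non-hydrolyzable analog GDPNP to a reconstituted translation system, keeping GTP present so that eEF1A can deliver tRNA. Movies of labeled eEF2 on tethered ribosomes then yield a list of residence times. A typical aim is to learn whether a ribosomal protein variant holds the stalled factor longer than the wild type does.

Compare the ribosomes at three or more GDPNP:GTP ratios, holding total nucleotide constant and including GTP alone. For every condition, fit a fast and a slow exponential by maximum likelihood, leaving both the slow lifetime and its fraction free.

The reason comes from bacterial EF-G, which appears to trade GDPNP for GTP without leaving the ribosome. Abundant analog tends to refill the pocket first, making stalls several times longer as well as more common. At a single ratio, a variant that seems to grip the factor more tightly might merely slow this trade.

Plot lifetime and fraction separately against ratio. A rising fraction with a level lifetime is consistent with an intrinsic residence time. If both rise, and fluorescence is unbroken during stalls, exchange is supported, and each comparison must state its ratio. Bleaching can conceal the rise, so measure it and apply 1/τ = 1/τobserved − 1/τbleach.

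Exchange has been inferred rather than seen in EF-G, and it cannot be assumed for eEF2. Expect weaker dependence if the factor has another, faster exit.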